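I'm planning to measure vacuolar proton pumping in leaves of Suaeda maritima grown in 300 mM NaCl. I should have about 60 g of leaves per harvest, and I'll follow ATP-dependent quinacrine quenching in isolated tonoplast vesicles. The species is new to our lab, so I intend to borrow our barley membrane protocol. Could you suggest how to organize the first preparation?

Most people would collect the band above a 22% sucrose step. That risks missing much of the tonoplast in Salicornia bigelovii shoots, where it bands at roughly 26–31% on overnight gradients. Dense banding isn't established for Suaeda, so try the step on one aliquot. Blot equal proportions of the upper band, underlying layer and pellet for V-ATPase, plasma membrane H⁺-ATPase and thylakoid PsbA. If most V-ATPase stays on top with little contamination, keep your barley protocol. Otherwise, run a continuous 20–45% gradient (100,000 × g, 14 hours, 4°C) and pool the V-ATPase peak.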